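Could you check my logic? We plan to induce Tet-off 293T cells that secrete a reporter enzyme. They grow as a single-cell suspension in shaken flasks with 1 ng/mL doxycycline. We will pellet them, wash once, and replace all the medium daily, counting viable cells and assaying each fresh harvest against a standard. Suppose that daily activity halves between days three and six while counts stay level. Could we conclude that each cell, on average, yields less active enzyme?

Assay drift would be most people's first concern, but your daily standard covers that.

The wash catches my eye because moving liquid can dislodge whatever is weakly attached, so that its absence spoils a later measurement. Liquid nitrogen poured straight onto a feeding aphid, for instance, tends to sweep it off the leaf, along with the mouthparts one hoped to locate. In adherent Tet-off 293T producers, rinsing tends to lower multi-day yield, probably by loosening the cell sheet, so those are best induced by medium changes alone.

That problem requires a sheet to loosen, and your cells already live in suspension. Any lost while decanting will also be reflected in your counts.

So yes, that conclusion would hold. Pellet and wash as usual, multiply each harvest's activity per millilitre by its volume, and divide by the average viable cell number over that day.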